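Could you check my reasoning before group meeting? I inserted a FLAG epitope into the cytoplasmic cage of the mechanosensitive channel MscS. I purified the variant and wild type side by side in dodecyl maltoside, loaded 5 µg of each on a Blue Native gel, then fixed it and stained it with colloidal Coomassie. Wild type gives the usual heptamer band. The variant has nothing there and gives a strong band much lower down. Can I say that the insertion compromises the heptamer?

Yes, under these conditions. I would hesitate if the bands had been detected with an antibody. Even a polyclonal serum can overlook a tagged channel's full complex while showing a smaller form, so an immunoblot would need a second probe and a functional test. You stained purified protein in the gel, however. Dye needs no particular epitope, and a substantial amount of heptamer would have shown up.

Finish the analysis in the ordinary way.

1. Check both samples by SDS-PAGE to confirm that the variant is full length and comparably pure.
2. Inspect the native wells for aggregated material.
3. Subtract background and express each band as a share of its lane's total stain, staying within the linear range.
4. Repeat with a fresh purification at matched protein and detergent concentrations.

If the pattern holds, tell the group that the insertion impairs formation or stability of the heptamer in dodecyl maltoside. Mention both possibilities, because a complex that never formed and one that separated during handling look alike on this gel.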